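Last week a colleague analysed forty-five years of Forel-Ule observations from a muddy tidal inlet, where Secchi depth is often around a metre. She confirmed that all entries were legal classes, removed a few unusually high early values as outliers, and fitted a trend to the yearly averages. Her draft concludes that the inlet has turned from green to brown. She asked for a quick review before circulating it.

Cleaning the values and fitting a trend is the natural first move, but it misses crews who carried only Forel classes (1-11) without Ule (12-21). Their readings look valid, and completing the kit imitates browning. Restore those outliers, which may be correct. Then tally classes of 12 or more annually in turbid samples, starting at Secchi depths up to 2 m. Exclude entire periods with almost none where full-scale years suggest many, even if no equipment change was logged. Refit from when high classes appear consistently, or use Secchi depth if too few years remain.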